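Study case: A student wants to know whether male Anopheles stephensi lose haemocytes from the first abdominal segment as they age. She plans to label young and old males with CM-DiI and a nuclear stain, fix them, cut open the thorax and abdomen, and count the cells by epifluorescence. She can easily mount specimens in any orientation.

Question 1. What could distort her counts?

Dissection can lower first-segment counts in female Anopheles gambiae. She should expect that risk in her males and check for it.

Question 2. What would you suspect is behind it?

My bet is that ripped flight muscle soaks up dye and outshines neighbouring cells.

Question 3. What should she do?

She should count through the unopened dorsal cuticle, checking visibility at both ages. Unless about 15 males, counted intact and again after dissection, keep their numbers, she should use only intact counts.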